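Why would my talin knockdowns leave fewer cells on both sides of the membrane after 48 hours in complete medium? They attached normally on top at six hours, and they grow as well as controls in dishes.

My best bet is that they're detaching. Talin-depleted cells can attach initially but grip poorly, so they may drop off the underside after crossing or wash off either face during staining. Long assays with serum on top favor dropping off, and growth in dishes doesn't test their hold on a porous membrane.

Next most likely, they spread poorly on the membrane and divide less or die there. Over 48 hours in complete medium, controls could pull well ahead through growth alone.

To tell these apart, run spare inserts for 6, 24 and 48 hours, add Hoechst and propidium iodide, and image before washing. Count cells on the well floor and floaters from both chambers, including controls. Live cells below suggest they crossed and fell off, while counts that drop after staining mean handling losses. Too few cells overall suggests slower growth or death, which EdU and the dead stain will separate.

For the next run, coat both faces with 10 µg/mL fibronectin or collagen I to help adhesion and spreading. Fix in 4% paraformaldehyde for 15 minutes before any rinse, and shorten the assay to 12 to 16 hours to limit growth. Express migration as underside plus lower chamber cells (floor and floating) over the total recovered, using an unswabbed duplicate for the total. Before adding field counts, multiply each mean by surface area over field area, since a 24-well floor is about 1.9 cm² and a 6.5 mm membrane only 0.33 cm².

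If they still won't stay on, track them by time-lapse on coated glass. For now, don't read the low underside count as reduced migration.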